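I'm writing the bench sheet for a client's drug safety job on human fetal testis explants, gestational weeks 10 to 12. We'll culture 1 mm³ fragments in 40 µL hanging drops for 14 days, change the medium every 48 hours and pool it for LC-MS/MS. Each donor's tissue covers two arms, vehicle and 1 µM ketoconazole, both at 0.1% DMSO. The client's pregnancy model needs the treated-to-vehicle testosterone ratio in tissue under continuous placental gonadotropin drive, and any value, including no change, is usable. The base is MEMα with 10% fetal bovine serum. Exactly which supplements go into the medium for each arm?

The requirement that governs this recipe is continuous placental drive. At weeks 10 to 12, fetal Leydig cells are stimulated by hCG, and whatever arrives with a 1 µL fragment is diluted fortyfold at plating and again at every change. Ten percent bovine serum is no substitute. A maintenance medium alone would leave most of the fourteen days unstimulated, giving a ratio for the wrong condition. Both arms need hCG.

The amount should engage the receptor without being grossly excessive. At 0.1 IU/mL, hCG is roughly 10 ng/mL or 0.3 nM, comparable to fetal circulating levels and enough for strong steroidogenesis. Each drop then holds about six billion molecules, against perhaps a few hundred million receptors, so exhaustion within 48 hours is unlikely. Some desensitization may occur, but sustained exposure is what the client specified.

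Serum will bind part of the ketoconazole, and stimulated tissue may show a different degree of inhibition. Neither justifies altering the dose, because even no change is usable. Serum testosterone should be small beside stimulated output, while serum lipoproteins and local synthesis supply cholesterol, so no steroid precursor is needed. Seven collections give up to 280 µL per fragment, ordinarily enough for LC-MS/MS.

Supplement both arms' MEMα/10% serum with 0.1 IU/mL hCG, 1× insulin-transferrin-selenium, 1× nonessential amino acids, 2 mM L-glutamine, 2 mM sodium pyruvate and 1× penicillin-streptomycin. Add 0.1% DMSO to the vehicle arm and 1 µM ketoconazole, at 0.1% final DMSO, to the treated arm. Include fresh hCG at plating and every change. I am confident hCG is required, and moderately sure of the best concentration.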